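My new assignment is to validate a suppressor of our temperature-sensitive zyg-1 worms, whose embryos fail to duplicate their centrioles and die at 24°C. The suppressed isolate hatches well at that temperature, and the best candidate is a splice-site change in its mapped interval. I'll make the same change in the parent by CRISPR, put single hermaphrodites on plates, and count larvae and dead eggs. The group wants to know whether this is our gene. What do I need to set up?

I need a design that won't lose the right gene if the CRISPR line hardly hatches. With this kind of centriole defect, an allele can be indispensable in the isolate at 24°C, barely help when recreated, and yet clearly suppress at 23.5°C. Only one allele supports that, so I can't predict whether mine will follow it.

I'll book incubators at both temperatures and put a probe beside the plates in each. The half-degree step is a practical starting point. Unedited zyg-1 worms go in both, because some of any improvement could come from cooling alone. Their survival is my baseline. If the splice change lowers viability on its own, I'll multiply its surviving fraction by the parent's instead.

I'll also design the edit that restores the normal splice site in the isolate. Comparing that line with the unreverted isolate at 24°C will tell me whether its rescue needs the change.

Clear rescue at 24°C settles it, and clear rescue only at 23.5°C makes it a partial suppressor. If both fail, I'll keep the gene if reversion removes or clearly reduces rescue, and otherwise take the next candidate.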